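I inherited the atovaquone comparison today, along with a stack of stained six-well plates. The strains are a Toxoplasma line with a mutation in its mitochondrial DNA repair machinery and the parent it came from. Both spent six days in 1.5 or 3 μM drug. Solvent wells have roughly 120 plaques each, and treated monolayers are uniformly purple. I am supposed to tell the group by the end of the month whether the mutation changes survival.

The usual move would be to cut the dose or exposure until plaques appear by day 6, but that assumes blank wells contain nothing alive. This mutant could be surviving with growth too slow to open visible holes. A pulse would also change my question to one about recovery after washout.

What I need is more time under drug. I will let 500 tachyzoites per well invade for four hours, aspirate, and apply the same concentrations continuously. On days 5 and 7, I will search spare plates at high power for clusters of healthy vacuoles. The scoring plates will sit untouched until about day 12, when I will fix both strains together. Support for that day comes from a single lineage, so my spares get the final say.

Solvent controls need their own plates, fixed on day 6 while countable. I will also stain a treated set on day 5 to catch fast growth suggesting resistance. Each strain's percent survival is 100 × treated plaques / solvent plaques, tiny ones included, with both dates recorded. Plaques that only emerge late would point to tolerance.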